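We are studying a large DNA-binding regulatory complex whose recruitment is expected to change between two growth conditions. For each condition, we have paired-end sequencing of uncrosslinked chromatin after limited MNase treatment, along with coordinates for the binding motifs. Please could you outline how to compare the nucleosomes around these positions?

Map the neighbouring nucleosomes from fragments of roughly 162–188 bp, deliberately skipping the familiar 147 bp class, and chart 122–137 bp fragments on their own. Sites bound by REST or CTCF can yield that shorter size, so ordinary windows risk mistaking a bound complex for a nucleosome. Evidence across labs is inconsistent and your complex may differ, so derive your final cutoffs from a plot of length against motif distance. Because central fragments might include fragile nucleosomes, interpret them only with H3 ChIP at light and heavier digestion and factor ChIP from both conditions.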